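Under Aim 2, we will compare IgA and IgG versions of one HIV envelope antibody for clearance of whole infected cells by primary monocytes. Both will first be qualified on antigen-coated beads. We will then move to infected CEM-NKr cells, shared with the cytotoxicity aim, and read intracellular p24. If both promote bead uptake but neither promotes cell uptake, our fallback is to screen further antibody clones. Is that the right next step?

Reviewer's comment: Neither supporting assay tests the demand that this aim introduces. One shows that a tiny object can be swallowed, and the other that a large one can be attacked from outside. Passing both leaves open whether the large one can be swallowed, and a physical limit of that kind would affect every candidate alike.

The beads are your tiny object, and CEM-NKr cells, which exceed monocytes in size, are the large one. You could screen clone after clone at background, then wrongly decide that neither isotype clears infected cells.

Please replace the target before replacing the antibodies. Monocytes can fail to take up infected CEM-NKr cells measurably while ingesting primary CD4+ T cells in the same procedure. The smaller size of the primary cells probably explains this, though it is unproven.

Write activated primary cells into the aim as the default, with 10–40% infected. Coat 30,000 per well for 30 minutes across 0.05–1 µg/mL, and add 90,000 labeled monocytes for three hours. Subtract each matched irrelevant isotype and verify that positive monocytes lack surface CD3. Because laboratories have had differing outcomes, test the line alongside once, and screen new clones only if the primary targets are negative as well.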